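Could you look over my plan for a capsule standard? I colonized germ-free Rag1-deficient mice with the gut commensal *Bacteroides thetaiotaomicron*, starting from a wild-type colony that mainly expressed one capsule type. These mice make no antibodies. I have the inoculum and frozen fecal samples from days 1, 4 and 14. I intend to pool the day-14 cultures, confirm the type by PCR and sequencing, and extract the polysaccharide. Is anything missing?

Hold off on pooling, and look at your earliest samples first. Several capsule promoters in this species invert spontaneously. Antibodies can influence which types thrive, but new types appear without them, so your late cultures may well contain several capsules. I cannot give you a safe day, and your time series is the way to find one.

1. Type the inoculum and retain its DNA for comparison.
2. Amplify the invertible promoter regions from each mouse and date. Digest with enzymes that distinguish the orientations, including uncut product and a control for complete digestion.
3. Look for added bands beside the starting pattern and for double peaks in the traces. A correct top sequence match mostly reflects the majority.
4. Measure doubtful samples by deep sequencing against a purity limit you set beforehand.
5. Take the earliest passing samples, expand them briefly and retype, because inversion continues in broth.

Confirm the product with capsule-specific antibodies, since promoter orientation does not capture all capsule regulation. If nothing passes, consider a strain carrying only your capsule locus.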